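Calcium signals in axons and dendrites can look normal in neurons that have largely lost the ability to spike. In Drosophila Kenyon cells, four days of adult-only expression of NaChBac, a bacterial sodium channel commonly used to increase excitability, strongly suppresses current-evoked spiking and impairs olfactory learning. Yet odour-evoked calcium responses in the axons and dendrites look like those of controls. Imaging there would tell you that the manipulation had done little, while the channel's reputation would lead you to blame the learning defect on hyperexcitability.

Calcium indicators report calcium, whose entry does not require spikes. NaChBac produces slow plateau depolarisations, and the likely explanation is that these open calcium channels while local compensation boosts the influx over several days. The recovery could instead be a passive side effect of expression.

The mismatch depends on timing. With two-day adult or lifelong expression, spiking is also suppressed, but overall axonal and dendritic calcium responses fall with it, so imaging gives the right direction. Agreement under one expression schedule therefore does not validate imaging under another.

Measure spiking directly, with somatic whole-cell recordings in vivo after the same induction period you will use for behaviour. Compare spike counts over the same current steps in expressing cells and identically induced controls lacking the channel, counting only fast, narrow spikes, which are small enough to need checking by eye, and not the slow plateaus. For Kenyon cells, holding near −60 mV and applying one-second steps from −40 to +100 pA in 10 pA increments works.

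If you cannot patch, imaging odour responses in cell bodies is a workable way to look for a deficit. Average the fractional fluorescence change (ΔF/F) over several odours and all cell bodies, including unresponsive ones. In NaChBac-expressing Kenyon cells this signal is reduced under all three schedules, including four days. However, it also reflects synaptic input and non-spiking calcium entry, so a normal or raised signal does not show normal or raised spiking.

Whether the mismatch extends to other channels, neurons or species isn't established, and NaChBac does increase excitability in some other neurons. In Kenyon cells, expect it to suppress spiking without being a clean silencer, since plateaus remain and adult-induced flies still learn somewhat. For any channel expressed over days, treat normal axonal or dendritic calcium as leaving excitability unknown, and count spikes at the behavioural time point before attributing behaviour to more or less firing.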